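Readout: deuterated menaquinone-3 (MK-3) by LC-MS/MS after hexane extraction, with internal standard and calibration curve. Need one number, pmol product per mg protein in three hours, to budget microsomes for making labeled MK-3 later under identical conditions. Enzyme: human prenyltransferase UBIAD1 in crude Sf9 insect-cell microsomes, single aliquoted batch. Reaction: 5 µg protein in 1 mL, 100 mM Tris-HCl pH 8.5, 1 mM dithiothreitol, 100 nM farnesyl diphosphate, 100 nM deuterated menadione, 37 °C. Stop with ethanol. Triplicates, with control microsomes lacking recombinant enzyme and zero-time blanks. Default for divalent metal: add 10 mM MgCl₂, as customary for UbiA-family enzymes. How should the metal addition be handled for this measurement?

Magnesium has a clear job here, since UbiA-family enzymes use it to bind the diphosphate and help it leave. With only 5 µg of microsomal protein in a milliliter, I wouldn't count on carried-over metal being enough. Could 10 mM cause chemical trouble, though? At pH 8.5 it is well short of precipitating as the hydroxide, neither Tris nor dithiothreitol binds it strongly, and there is no phosphate buffer to bring it down.

The crude membranes give me more pause. You have just 100 pmol of farnesyl diphosphate, and magnesium could stimulate other enzymes that consume it. The reaction might therefore plateau before three hours, and 10 mM might not give the best yield. That would matter for an initial rate or an optimization. But you want the three-hour yield from this batch to plan reactions under identical conditions. Any substrate loss or partial inhibition will recur in those reactions, so it belongs in your number.

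Could the yield be too small to measure? Complete conversion would give 20,000 pmol per mg, and even 1% conversion gives 1 pmol per tube, roughly 0.4 ng, which I'd expect LC-MS/MS to handle. Your calibration curve will show whether it does. Magnesium chloride stays in the aqueous phase during hexane extraction, and the internal standard covers recovery. The control microsomes reveal any product made by the insect-cell background, while the zero-time blanks cover signal present from the start.

A metal titration would therefore answer a question you don't need settled for this budget. Add 10 mM MgCl₂ as planned to the reactions, controls and blanks, and use the same concentration when you make the labeled MK-3.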